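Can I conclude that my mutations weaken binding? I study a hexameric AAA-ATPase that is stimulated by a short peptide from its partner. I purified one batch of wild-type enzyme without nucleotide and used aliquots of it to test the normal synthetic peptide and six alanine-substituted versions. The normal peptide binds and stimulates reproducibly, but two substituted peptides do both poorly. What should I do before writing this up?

You can go ahead with the usual side-by-side comparison.

Purification becomes a concern when you compare variants of the ATPase itself. Those can respond differently to being prepared without nucleotide, creating or concealing defects that a short ATP incubation may not reverse. That situation calls for purifying each enzyme both with and without ADP. Your substitutions are in synthetic peptides, however, and every peptide meets the same batch of responsive enzyme. There is no difference in enzyme history to explain your result.

Finish the work as follows.

1. Confirm each peptide's identity, purity, concentration and solubility. Powder weight alone can mislead because it includes water and counterions.
2. Use equivalently handled enzyme aliquots, keeping ATP, magnesium, pH, temperature and any solvent constant.
3. Measure initial ATPase rates without peptide and across a titration of each peptide. Subtract blanks lacking enzyme, and include the normal peptide in every run.
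4. Report the basal rate, the rate at saturation, and the saturated rate divided by the basal rate. If a curve never levels off, give the highest concentration tested and do not call that rate a maximum.
5. Measure binding over a concentration series, with the same ATP concentration in sample and running buffer. Subtract the reference signal and inspect dissociation as well as association. If the peptides are immobilised, check that they load comparably.
6. Repeat with fresh dilutions on separate days, and report the uncertainty.

If the two peptides still need higher concentrations to bind, you can conclude that the substitutions weaken binding under your assay conditions. If one gives no signal, state that binding was undetectable over the tested range. You do not need a second purification condition to make either claim.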